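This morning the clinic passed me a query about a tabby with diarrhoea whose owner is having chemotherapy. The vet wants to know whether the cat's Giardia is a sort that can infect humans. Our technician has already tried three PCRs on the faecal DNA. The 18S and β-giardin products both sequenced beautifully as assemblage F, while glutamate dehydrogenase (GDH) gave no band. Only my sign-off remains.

A quick "feline type only" would promise this owner something we have not shown. Each PCR may amplify just one member of a mixed infection, and the two that worked are both prone to missing B. GDH was our chance to see it, and its failure excludes nothing. My report will say that F is confirmed and zoonotic carriage is undetermined. Meanwhile I will re-extract, repeat GDH and try assemblage-specific PCRs with mixed-DNA controls. I can only sign a negative once tests capable of finding A and B beside F have succeeded.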